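Five minutes in warm, neat trifluoroacetic acid kills Staphylococcus aureus and gives a normal protein yield. Yet mass spectrometry identifies far fewer peptides than after bead-beating, although the two methods perform alike for several other bacteria. The staphylococcal wall possibly resists disruption. In general, an extraction established on yielding material can quietly fall short on tougher samples.

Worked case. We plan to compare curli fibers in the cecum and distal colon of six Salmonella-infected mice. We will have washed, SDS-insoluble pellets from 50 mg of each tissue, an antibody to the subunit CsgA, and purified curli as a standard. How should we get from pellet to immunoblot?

Here too the target is enclosed, and whatever is not released will appear not to exist. Formic acid, which separates the fibers into subunits, is the extractant, and tissue debris may hinder it as the wall is thought to hinder lysis. A good standard could then reassure us, much as protein yield does, while a positive gut segment reads negative.

The remedy in this case is repetition. One acid treatment can leave tissue curli in the well, but three liberate CsgA monomer and dimer. Working in a fume hood, disperse each pellet in 500 µL of 90% formic acid. Freeze at −80°C for an hour and lyophilize for 24 hours, then repeat twice with fresh acid. Blot with the wells attached, and re-treat material that gives signal only there.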